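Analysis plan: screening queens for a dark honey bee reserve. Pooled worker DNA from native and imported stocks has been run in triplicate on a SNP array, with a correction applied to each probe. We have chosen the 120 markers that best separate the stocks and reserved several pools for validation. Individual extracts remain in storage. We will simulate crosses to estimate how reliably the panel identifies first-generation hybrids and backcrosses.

Pooling can inflate Fst and predicted power, even in reserved pools, possibly because rare alleles go undetected. We will therefore type some bees individually and in pools, comparing their panel Fst against the same reference stock.

Before simulating, we will replace frequencies of 0 and 1 with 0.025 and 0.975. In both stocks, each frequency f will become the first Beta(200f, 200(1 − f)) draw lying closer to the other stock's frequency. We will reduce the 200 until panel Fst falls by at least the measured inflation. This adjustment is a lightly tested, conservative heuristic.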